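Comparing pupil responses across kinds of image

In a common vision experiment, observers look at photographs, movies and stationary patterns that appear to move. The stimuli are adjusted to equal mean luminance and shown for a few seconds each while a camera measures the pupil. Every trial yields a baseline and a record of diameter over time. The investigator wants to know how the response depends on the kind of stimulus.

Average baseline-corrected diameter over the whole presentation, using one window for all conditions. Categories can separate after only 350-500 ms, when illusions may trigger a passing constriction. Discarding the first second or two as light reflex can make this dip and recovery resemble plain dilation.

Also fit a straight line over roughly 400-650 ms and compare slopes within observers, since a negative slope reveals constriction that averaging hides. These timings are provisional, so confirm them in pilot traces. Before crediting perception, test non-illusory patterns matched in luminance, colour, shapes, contrast and spatial frequency.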